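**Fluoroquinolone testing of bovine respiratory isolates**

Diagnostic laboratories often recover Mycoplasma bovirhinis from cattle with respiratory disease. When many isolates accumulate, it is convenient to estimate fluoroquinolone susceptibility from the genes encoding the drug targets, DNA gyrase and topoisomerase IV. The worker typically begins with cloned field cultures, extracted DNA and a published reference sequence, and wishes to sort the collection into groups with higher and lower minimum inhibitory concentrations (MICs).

Field isolates of this species often have a target homolog that the type strain lacks. Called parC′, it usually accompanies parC and differs enough to escape ordinary parC primers. Because a Ser80 substitution is frequently confined to ParC′, a faultless wild-type parC trace cannot establish susceptibility.

Begin by locating both homologs in field genomes, using a tblastn search with ParC under genetic code 4. Design separate gyrA, parC and parC′ reactions, anchoring primer 3′ ends at homolog-specific flanking bases. Products should measure 450–550 bp and include GyrA codons 70–90 or ParC codons 67–87 (Escherichia coli numbering). Verify specificity on an isolate with both homologs, then apply all three reactions to every culture and sequence the products.

Substitution at GyrA Ser83 together with Ser80 in either homolog predicts low susceptibility. Higher susceptibility requires wild-type sequence in each ParC homolog present. Other patterns need an MIC, and a test recovering neither homolog is invalid.

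The link with parC′ comes from Japanese isolates and lacks functional confirmation, so laboratories should verify a selection of calls against their own MICs.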